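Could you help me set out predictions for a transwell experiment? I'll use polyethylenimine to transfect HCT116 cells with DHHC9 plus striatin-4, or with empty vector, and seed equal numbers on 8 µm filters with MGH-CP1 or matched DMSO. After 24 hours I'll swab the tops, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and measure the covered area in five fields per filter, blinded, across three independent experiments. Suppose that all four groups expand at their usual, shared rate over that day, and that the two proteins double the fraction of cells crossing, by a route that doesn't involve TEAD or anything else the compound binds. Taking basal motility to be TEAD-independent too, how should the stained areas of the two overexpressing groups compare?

The two overexpressing groups should have about the same stained area. With either MGH-CP1 or DMSO, they should cover roughly twice the area of the corresponding empty-vector group. If you set empty vector with DMSO to 1, your predictions are about 1 for empty vector with MGH-CP1, about 2 for overexpression with DMSO, and about 2 for overexpression with MGH-CP1.

MGH-CP1 occupies the palmitate-binding pocket of TEAD, blocking its autopalmitoylation and reducing TEAD-dependent transcription. On your assumptions, neither basal movement nor the extra movement driven by DHHC9 and striatin-4 needs TEAD or any other target of the compound, so it has no way to lower the fraction crossing.

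Stained area also reflects cell division during the assay, so a compound that slowed growth could appear to inhibit migration. Here, though, all four groups expand at the same rate, which multiplies every count by the same factor and cancels from the ratios. The two overexpressing groups also share the same transfection, DMSO concentration and staining, leaving the area to follow the number of cells that crossed, as long as the underside is not close to confluent.

Average the five fields for each filter and treat the three independent experiments as your replicates. The ratio of MGH-CP1 to DMSO in the overexpressing cells should scatter around 1, with no consistent direction across experiments.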